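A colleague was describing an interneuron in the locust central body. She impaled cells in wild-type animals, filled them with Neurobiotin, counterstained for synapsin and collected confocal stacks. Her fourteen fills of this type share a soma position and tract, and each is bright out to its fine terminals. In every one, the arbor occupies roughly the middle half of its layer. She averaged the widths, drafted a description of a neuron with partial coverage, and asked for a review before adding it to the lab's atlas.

A hasty review might call this width an underestimate and enter a layer-spanning alternative in the atlas, describing a cell for which there is no evidence.

That worry belongs to neurons seen through a single genetic driver line. A driver can apparently shorten the arbors it labels, and because every specimen carries it, bright and repeated examples may all share the defect. One then checks whether known types are also shortened in that line and confirms the target independently.

Her locusts were wild type, however, and the tracer entered neurons that had already grown. There was no driver to alter their development. Her reading is right, and the review needs only the ordinary steps.

1. Confirm that each fill contains one cell and that the soma, tract and other branches identify it as the same type.
2. Check that the fill is complete. Branches should end in distinct terminals without gradually fading, and the stack should contain the whole arbor. Her bright terminals argue against missed branches.
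3. Locate both edges of the arbor against the synapsin stain, and measure arbor and layer along the same curved axis.
4. Divide arbor width by layer width within each brain, so that differences in brain size and overall shrinkage largely cancel.
5. Report the mean fraction, its spread, the positions of the edges, the numbers of cells and animals, and the labeling method.

The only change her draft needs is to express the widths as fractions of the layer, if it does not already do so. Many neurons normally occupy only part of a layer, and complete fills from separate wild-type animals are good evidence that this one does. The atlas entry can go ahead with coverage of about one half.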